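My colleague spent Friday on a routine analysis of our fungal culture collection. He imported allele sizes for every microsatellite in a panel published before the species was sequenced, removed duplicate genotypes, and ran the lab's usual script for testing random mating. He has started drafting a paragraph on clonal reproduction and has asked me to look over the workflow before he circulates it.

The workflow assumes that each marker is a separate locus, but panels designed without a genome can include overlapping markers. These are inherited together and can inflate the association index r̄d under random mating, even after duplicates are removed. He should align the primers to the assembly and keep the most reliably scored marker from each nested, overlapping or adjacent group. He should then redefine genotypes, clone-correct and retest, repeating with the alternative markers. If significance depends on including both partners, it points to redundancy and cannot support his paragraph.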